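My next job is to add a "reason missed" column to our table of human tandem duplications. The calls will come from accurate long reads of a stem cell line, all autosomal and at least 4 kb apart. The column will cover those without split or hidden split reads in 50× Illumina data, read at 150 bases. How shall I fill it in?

Every entry will explain a zero, and that zero comes after millions of different fragments have gone through one procedure. No such procedure treats all sequences equally, and its worst performers can disappear despite excellent totals. I remember that in probe-based single-cell assays, one probe can deliver almost all of a gene's signal while its companions barely register, possibly through differences in binding or access.

Here the healthy total is my 50×, and the poor performer may be the junction fragment. Entering "matches reference" by default would turn a recovery failure into a false claim about the genome. Only a minority deserve that label. Roughly three in four unsupported duplications have recognisable junctions with very few correct reads across them, probably because of poor sequencing.

I need two numerical columns before the verbal one. I'll assemble each allele with 2 kb flanks, insisting on three closely matching spanning reads and no leftover variants. One column will hold the fraction of 150-base breakpoint windows that score better with the duplication introduced into the reference. The other will count real reads spanning the breakpoint with no mismatch or indel. Below 0.3, I'll write "uninformative junction". At 0.5 or above, I'll check alignment and caller thresholds if clean reads are plentiful, and write "probably poorly sequenced" if there are fewer than five.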